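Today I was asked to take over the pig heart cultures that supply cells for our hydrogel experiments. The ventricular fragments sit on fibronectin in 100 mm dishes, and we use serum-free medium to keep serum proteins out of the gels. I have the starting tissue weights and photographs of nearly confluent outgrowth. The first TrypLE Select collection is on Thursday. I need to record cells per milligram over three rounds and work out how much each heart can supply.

The usual routine would be to collect, wash and feed, but that assumes the dish is as adhesive afterward as it was before. TrypLE is a protease, and it probably takes the fibronectin away with the cells. Serum would bring fresh attachment proteins, while our medium may bring none. I could end up recording tiny second and third harvests from tissue that is still releasing cells.

The step I must protect is putting fibronectin back every time the fragments return to culture. My sequence will be as follows.

1. I will remove the medium and rinse with saline free of calcium and magnesium.
2. I will add 1× TrypLE Select at 37°C until the outgrowth lifts, allowing up to seven or eight minutes.
3. I will dilute and collect the suspension for counting, then wash away leftover enzyme without shifting the fragments.
4. I will cover the plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes, starting with 5 mL per dish at 37°C. That means having 50 µg ready per dish per round.
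5. I will swap that solution for complete serum-free medium and put the dishes back in the incubator.
6. I will collect again near confluence, provisionally in a week.

Between rounds, I want to see flat cells advancing from the edges. If I find clumps and empty plastic, I will investigate attachment before calling the tissue spent. A time-lapse of cells leaving and returning would point that way.

The basis for this is slim and comes from human atrial tissue, so pig ventricle needs its own test. I will divide tissue from several hearts by weight among refeeding alone, recoating, and feeding with 10 µg/mL fibronectin in the medium. My supply estimate will come from viable cells per milligram and the second harvest as a fraction of the first.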